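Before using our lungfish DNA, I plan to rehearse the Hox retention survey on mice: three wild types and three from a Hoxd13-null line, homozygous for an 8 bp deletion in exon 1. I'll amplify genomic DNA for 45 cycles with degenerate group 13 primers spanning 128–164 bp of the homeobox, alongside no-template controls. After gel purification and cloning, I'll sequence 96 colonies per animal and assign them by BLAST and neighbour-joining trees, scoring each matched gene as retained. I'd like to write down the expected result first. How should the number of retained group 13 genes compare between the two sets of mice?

I start from the four group 13 genes in a mouse: Hoxa13, Hoxb13, Hoxc13 and Hoxd13. It is tempting to write down four for the wild types and three for the nulls. If that prediction failed with clean blanks, good bands and confident tree assignments, which step would be responsible?

I would look at the point where a sequence match becomes a retained gene. The deletion removes 8 bp from exon 1, shifting the reading frame and preventing production of functional protein. The homeobox, however, lies in exon 2. In genomic DNA, both primer sites and everything between them are untouched, and any decay of the mutant transcript is irrelevant. The mutant allele will therefore give the same fragment as the wild type, and BLAST and the tree will correctly call it Hoxd13. This follows directly from where the primers sit, so I expect it in every mutant.

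Could uneven amplification remove a gene anyway? With 96 colonies, even a gene making up only 5% of the product would be missed less than 1% of the time. Severe primer bias could cause a dropout, but it would affect both genotypes alike, because their target sequences are the same.

I would write down no difference: four genes scored as retained in both sets, including Hoxd13 in all three nulls, provided the primers recover all four. The survey detects homeobox sequence and cannot distinguish a working gene from one disabled elsewhere. To see this mutation, I would sequence across the exon 1 deletion, and to rehearse detecting true absence, I would use a line lacking the homeobox itself. For the lungfish, I would report matches as homeobox present, and seek complete reading frames and transcripts before calling the genes functionally retained.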